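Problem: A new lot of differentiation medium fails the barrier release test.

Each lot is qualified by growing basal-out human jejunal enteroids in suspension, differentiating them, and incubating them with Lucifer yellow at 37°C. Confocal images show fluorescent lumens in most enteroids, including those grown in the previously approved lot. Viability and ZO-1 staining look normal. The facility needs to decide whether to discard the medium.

Likely cause: The test may be rejecting healthy cultures. These enteroids can pump Lucifer yellow inward, probably through apical BCRP, and sealed junctions trap it. Brightness alone therefore cannot establish a leak.

Remedy: Qualify each lot by dye retention.

1. Load with 100 µM Lucifer yellow at 37°C until the signal levels off, trying 30 minutes first.
2. Follow about 40 enteroids for 90 minutes in calcium-containing medium with dye present. Tally small, thin-walled, stem-like ones separately.
3. Calculate R as luminal intensity divided by adjacent bath intensity. Retention is R(t)/R(0), with time zero at the end of loading.
4. Add EDTA in excess of the divalent cations and reimage after 30 minutes. R should drop toward one.
5. Pass enteroids that load, hold and release the dye, using a retention cutoff that separates untreated from EDTA-treated populations. Lumens that never load are inconclusive.

Before changing the specification: The evidence is limited, and laboratories report mixed results. Verify accumulation in your line, and check whether the BCRP inhibitor Ko143 reduces it.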